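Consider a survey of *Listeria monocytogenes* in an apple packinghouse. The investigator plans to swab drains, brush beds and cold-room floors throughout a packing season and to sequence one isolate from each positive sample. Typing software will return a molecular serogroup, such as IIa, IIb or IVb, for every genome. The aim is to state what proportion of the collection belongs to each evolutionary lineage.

Assign lineage from a core-genome tree. Call core-gene alleles, count the differences between each pair of genomes, and build a neighbor-joining tree with references from all four lineages. Each isolate takes the lineage of its branch.

Simply reading IIb as lineage I is right for most IIb clones, but some lineage III strains also carry the IIb marker, ORF2819, and would be miscounted. Lineage III can reach about two fifths of an apple packinghouse's isolates, although only a minority of it types as IIb. Wherever serogroup and tree disagree, count the isolate according to the tree.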